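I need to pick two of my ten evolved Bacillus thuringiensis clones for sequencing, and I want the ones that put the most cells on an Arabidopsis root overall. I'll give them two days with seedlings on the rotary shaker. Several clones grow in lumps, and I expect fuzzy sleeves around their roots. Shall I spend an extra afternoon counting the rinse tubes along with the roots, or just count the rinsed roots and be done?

The afternoon is worth it. Those sleeves are part of what I want to measure, and most of such a biofilm can slip off on the way through a rinse, leaving only microcolonies. With roots alone, I would probably mark down the lumpy clones and might throw out my best one.

Being gentle won't be enough, though I'll still give every seedling the same light rinse in fresh medium. I need a picture before I touch it and another afterward, and any lumps that fall off go in its rinse tube. Then I disperse and plate both root and rinse, looking under the microscope for leftover lumps or chains. Some rinse colonies will come from free swimmers, so I'll plate the well liquid and take off its count per microliter times the volume I dragged along.

A smooth clone goes through alongside for comparison. Should the lumpy ones lose a much bigger portion, enough that putting it back reshuffles my list, my first move will be to add root and corrected rinse counts and choose my two from those totals.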